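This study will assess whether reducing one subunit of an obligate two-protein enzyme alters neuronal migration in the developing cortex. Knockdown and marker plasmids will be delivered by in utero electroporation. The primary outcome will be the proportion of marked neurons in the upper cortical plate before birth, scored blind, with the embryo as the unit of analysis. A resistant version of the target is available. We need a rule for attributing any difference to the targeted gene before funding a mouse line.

The conventional rule accepts a phenotype only if the resistant target reverses it, which can reject a real effect. After Adat3 knockdown in embryonic mouse cortex, ADAT3 restores migration when accompanied by ADAT2 and fails without it. Our enzyme may share that requirement.

We will therefore compare a non-targeting control with knockdown plus empty vector, target, partner or both. Partner and pair will also be expressed without knockdown. Before funding the line, we will repeat these groups in a tractable cell model, score the phenotype, and blot both subunits in total and soluble fractions.

If the target alone restores control values, we will keep the conventional rescue. If only the pair does, without overexpression effects, we will classify the phenotype as on-target. In that event, reduced total partner after knockdown would point to partner loss, whereas target present in total lysate but scarce in the soluble fraction would point to insolubility. With neither pattern, we will leave the cause unassigned.

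If the pair also fails, we will check dose and expression, then try an independent knockdown, and postpone the mouse line.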